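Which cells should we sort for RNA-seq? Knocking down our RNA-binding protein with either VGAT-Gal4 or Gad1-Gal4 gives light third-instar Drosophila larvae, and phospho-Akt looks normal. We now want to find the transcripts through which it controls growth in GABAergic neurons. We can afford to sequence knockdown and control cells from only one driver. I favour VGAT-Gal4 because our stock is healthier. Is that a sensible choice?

Best answer: Locate the requirement before sorting, or you may sequence mostly irrelevant cells. Common versions of these drivers label different larval populations, each only partly GABA-positive. VGAT-Gal4 also labels the growth-regulating insulin-producing cells (IPCs), which Gad1-Gal4 misses. Your matching phenotypes could have separate origins, and changes in just fourteen IPCs could disappear in a broad sort. Normal phospho-Akt does not clear them, since they appear able to affect size independently of insulin-like peptides.

Stain both reporter patterns for Ilp2 and GABA, including when growth first diverges, and try the knockdown with Ilp2-Gal4. Then add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown to protect the IPCs. Confirm that your protein returns there, and weigh each sex against matched controls, with and without protection. An IPC origin for VGAT-Gal4 phenotypes is unproven, so let this cross decide.

If mass recovers fully, sort IPCs or pursue Gad1-Gal4 cells as a separate site. Partial recovery suggests several sites, and no recovery points outside the IPCs. Name the dataset after its driver, since none of these outcomes establishes GABAergic identity.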